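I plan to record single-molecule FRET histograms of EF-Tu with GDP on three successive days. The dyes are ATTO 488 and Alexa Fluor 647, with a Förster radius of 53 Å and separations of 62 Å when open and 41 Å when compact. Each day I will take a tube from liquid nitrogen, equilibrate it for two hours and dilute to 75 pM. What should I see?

Your distances predict a main open peak near 0.28 and a smaller compact contribution near 0.82, but they describe protein that hasn't been through a temperature extreme. Routine heating or freezing can alter sensitive structures while leaving plenty of apparently normal material. Heating a lactoferrin digest to stop the protease, for instance, can greatly reduce its antibacterial activity, possibly by unfolding active fragments. Replicates that all share the treatment can't reveal what it did.

Your three tubes all share a thaw, so you have no untreated comparison. You may see the predicted histogram on one day and apparently more compact protein on the next.

That direction is known from experience with this labeled protein, and remains unexplained. Freezing and thawing can unpredictably add a population at efficiency 0.9–1, even with flash-freezing in 25% glycerol. It can merge with the compact peak, and I can't tell you how often or how strongly.

Label a fresh portion, keep it dark on ice, and measure replicate GDP histograms promptly. Keep your frozen tubes as backups, checking each against that reference. If a tube's fraction above 0.9 is raised beyond the fresh scatter, label new protein.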